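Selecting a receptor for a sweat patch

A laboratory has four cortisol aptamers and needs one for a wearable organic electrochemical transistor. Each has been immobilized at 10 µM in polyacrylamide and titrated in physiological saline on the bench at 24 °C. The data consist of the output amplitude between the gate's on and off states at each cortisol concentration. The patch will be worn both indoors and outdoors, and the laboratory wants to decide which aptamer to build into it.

A ranking from these curves could discard a good aptamer and select one that reads backward on skin. An aptamer's signal can vanish or reverse with temperature while binding persists, apparently because temperature alters how it refolds on binding. Refolding evidently changes the layer's capacitance, so even neutral cortisol can register in a dilute, salty gel.

Compare the candidates at controlled gel temperatures of 21, 25 and 35 °C, plus the expected extremes of wear. Use at least three gels each and matched nonspecific DNA controls. At every temperature, obtain a stable blank amplitude ΔV₀, add ascending cortisol concentrations for 15 minutes each, and calculate R = ΔV − ΔV₀, keeping its sign. Assign polarity for each aptamer at each temperature, and sample more closely around any null or reversal. At a null, calorimetry shows whether binding survives.

Choose an aptamer whose response stays strong and of one sign throughout the range of wear. The evidence covers only two aptamers on one platform, so your own measurements must establish whether and where a reversal occurs.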